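Why should two depths of measurement give the same wrong answer? I have been reading about near-infrared probes on exercising muscle. Short and long detector spacings can agree on oxygen saturation, apparently excluding interference from fat. Yet both light paths cross the fat, so both probably understate the fall in muscle oxygen. Varying a method doesn't test whatever the variants have in common.

Now for next week's recordings.

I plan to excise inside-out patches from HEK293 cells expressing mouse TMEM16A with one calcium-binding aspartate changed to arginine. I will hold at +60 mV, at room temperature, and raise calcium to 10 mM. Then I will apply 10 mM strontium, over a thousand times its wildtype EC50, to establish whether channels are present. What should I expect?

My second challenge is only a variant of my first, so whatever defeats one is likely to defeat the other. The ions are my two spacings, and the altered site is the layer that both must cross. Both are hard ions that favour oxygen, and they probably miss the aspartate for the same reason. If calcium does nothing, I expect strontium to do nothing, even in a patch full of channels. I might then blame trafficking.

That thousandfold margin belongs to wildtype and predicts nothing about my mutant. I need the activator that loses least to the mutation. I couldn't have deduced which, but for TMEM16A it is cadmium. Its wildtype EC50 is about 1 mM against calcium's 1 µM, yet it opens mutants that ignore both other ions, and needs no engineered cysteine. I will make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without EGTA, apply it last, and check that the current washes out.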